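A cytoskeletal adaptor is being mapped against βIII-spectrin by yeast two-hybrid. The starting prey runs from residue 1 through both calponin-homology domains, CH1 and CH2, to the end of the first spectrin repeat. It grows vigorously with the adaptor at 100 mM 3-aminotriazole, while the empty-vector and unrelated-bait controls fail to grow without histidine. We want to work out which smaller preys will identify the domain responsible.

Growth requires binding, and binding requires a site that is both present and accessible. A weak or negative prey therefore has two readings, since a retained domain may carry an inhibitor. That ambiguity is the reason for deleting the first CH2 helix along with CH1 in poorly binding β-spectrin preys.

Here, the prey containing both elements already binds strongly, so neither is hiding this site. It follows that ordinary domain boundaries will serve. Test CH1, CH2, the repeat and each adjacent pair, confirm expression, and take the smallest fragment that retains strong growth.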